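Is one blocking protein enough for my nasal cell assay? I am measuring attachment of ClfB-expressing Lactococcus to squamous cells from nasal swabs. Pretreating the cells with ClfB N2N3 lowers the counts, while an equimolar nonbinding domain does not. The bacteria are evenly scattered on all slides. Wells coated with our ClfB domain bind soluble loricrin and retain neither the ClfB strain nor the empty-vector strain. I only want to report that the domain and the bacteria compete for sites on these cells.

Yes, the ordinary competition reading is right for your experiment.

A second blocker becomes important when an adhesin's domain can stick to the same adhesin on bacteria. It may then cover host sites while providing new ones, leaving clumps and little apparent inhibition. Your coated wells address that directly, because the immobilised domain is active yet does not capture ClfB-bearing bacteria. The scattered cells on your slides agree, so keep the blocker you have.

Finish the analysis as usual. Use at least three donors, with each swab divided across treatments, and count ten or more cells per condition without knowing the labels. For every donor, work out 100 × treated mean / buffer mean. Compare the ClfB domain with the nonbinding control using donors as the replicates, and show the empty-vector strain so readers can see the background.

You can then say that the domain specifically inhibits attachment, consistent with competition for the same host sites. Avoid attributing everything to loricrin, since ClfB also binds cytokeratin 10 and this assay does not separate the two.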